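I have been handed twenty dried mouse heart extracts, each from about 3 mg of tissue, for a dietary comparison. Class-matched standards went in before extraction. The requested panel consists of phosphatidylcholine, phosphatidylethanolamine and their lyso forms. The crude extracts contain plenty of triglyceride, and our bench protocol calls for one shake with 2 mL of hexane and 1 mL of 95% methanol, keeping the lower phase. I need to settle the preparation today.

My first question is whether anything I need will leave with the hexane. That becomes a problem when ceramides are being measured, because they behave much like cholesterol in this solvent pair. With 5% water, their methanol signal is less than half of what anhydrous methanol gives, regardless of chain length as far as anyone can tell. For such a panel I would drop to 2% water, which costs about a quarter and still removes most fat.

This request, however, covers only phosphatidylcholine, phosphatidylethanolamine and their lyso forms. All of them favor methanol from 0% to 5% water, and the water makes little difference or helps slightly. I have no reason to change the bench protocol.

I will add the solvents as written, vortex three times for 30 seconds, and spin for five minutes. Then I will dry the lower phase under nitrogen at 30°C, reconstitute it, and quantify against the matching standards. The usual pooled quality control will show whether enough triglyceride has gone, and I can proceed to the dietary comparison.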